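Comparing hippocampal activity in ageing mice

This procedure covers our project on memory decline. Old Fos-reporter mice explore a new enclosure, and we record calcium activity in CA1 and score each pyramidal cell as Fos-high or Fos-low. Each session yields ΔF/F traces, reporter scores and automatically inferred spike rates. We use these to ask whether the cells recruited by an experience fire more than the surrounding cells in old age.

Do not interpret the automatic rates until you have measured signal per spike. Fos-induced CA1 pyramidal cells have smaller spike-evoked transients in slices, so common inference settings probably undercount them. This could be mistaken for an age-related loss of their firing advantage. The supporting evidence is thin, comes from young animals and has no known mechanism, so test it in our old mice.

1. Cut slices from age-matched animals with the project's reporter, indicator and expression method. No correction factor is known to transfer between preparations.
2. Image neighbouring Fos-high and Fos-low cells in current clamp, triggering fixed numbers of spikes, including bursts. This supplies the true counts that imaging lacks.
3. Compare peak ΔF/F, integrated ΔF/F and decay at every count. Kinetics and intrinsic electrophysiology can match while response size differs.
4. Calculate g = (Fos-high integral per spike)/(Fos-low integral per spike). This number matters most, because it sets the size of the correction.
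5. Where responses are approximately linear, divide the high-to-low ratio of integrated ΔF/F per second by g. As an arithmetic example, 1.05 divided by 0.7 gives a firing ratio of 1.5. Propagate uncertainty across animals, and report a range if g depends on spike count.
6. Bring the calibration traces to in vivo noise levels, run the pipeline and compare the fractions of spikes recovered. Small transients can fall below threshold and deepen the undercount.
7. Tabulate in vivo transient rate, amplitude, duration and integral separately, because event counts overlook longer transients.
8. Word uncalibrated results cautiously. Equality suggests more firing or a different pattern in Fos-high cells, an excess is probably understated, and a deficit is inconclusive. Only electrophysiology can separate number from pattern.
9. Do not apply g to knockout comparisons. Cells lacking Fos, FosB and JunB give roughly the same signal per spike as wild-type cells.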